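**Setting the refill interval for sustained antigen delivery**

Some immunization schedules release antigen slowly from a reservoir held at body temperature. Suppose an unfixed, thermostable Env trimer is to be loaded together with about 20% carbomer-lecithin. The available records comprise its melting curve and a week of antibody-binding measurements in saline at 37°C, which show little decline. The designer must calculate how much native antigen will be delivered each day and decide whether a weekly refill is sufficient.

Daily native dose is approximately the mass released that day multiplied by the fraction still intact. That fraction must be measured in the reservoir mixture. Applying a modest safety margin to the saline data can greatly overstate it, because carbomer-lecithin may eliminate detectable binding within three days. The latter half of the week could then supply no recognizable trimer. Nor should useful monomer be assumed to remain, since CD4-binding-site recognition is lost along with the apex.

Incubate the mixture at 37°C and assay it at 0, 2, 6, 12, 24, 48 and 72 hours. For apex and CD4-binding-site antibodies separately, calculate 100 × response at time t / untreated starting response, within the linear range. Confirm with native gels, and refill before apex retention falls below the chosen minimum.

If that interval is impractical, test saponin, which leaves roughly half after a week, or glutaraldehyde-fixed trimer, checking that fixation spares the apex. These estimates come from few trimers, and they describe antigen survival without establishing how well the vaccine will work.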